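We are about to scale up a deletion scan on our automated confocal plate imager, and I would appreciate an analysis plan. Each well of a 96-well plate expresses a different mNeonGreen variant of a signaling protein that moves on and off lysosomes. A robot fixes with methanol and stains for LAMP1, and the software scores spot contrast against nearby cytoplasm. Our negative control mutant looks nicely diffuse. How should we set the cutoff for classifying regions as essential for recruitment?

Switch the primary readout to live wells before choosing a cutoff. Spot contrast rises when surrounding soluble protein is lost, so a variant retaining little recruitment can pass as normal. Methanol can also abolish real lysosomal spots and create false hits. Your diffuse control rules out neither error, and more wells would only repeat the bias.

1. Add an independent live lysosome label and hold the plate at 37°C. Put wild type and free mNeonGreen on every plate.
2. Choose an exposure that detects cytoplasm without clipping spots, and analyze cells within one near-endogenous expression window.
3. Have the software find lysosomes from their label only. Inspect the masks, then lock the settings.
4. Export, per cell, background-subtracted green intensity summed over lysosomes as a percentage of that summed over the cell. Collect at least 20–30 cells per variant across replicate transfections.
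5. Classify variants relative to wild type, whose share may be modest, and the free fluorophore baseline.

These processing effects are not consistent across laboratories or proteins. Run your methanol protocol on the same plate afterward and see which variants change rank.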